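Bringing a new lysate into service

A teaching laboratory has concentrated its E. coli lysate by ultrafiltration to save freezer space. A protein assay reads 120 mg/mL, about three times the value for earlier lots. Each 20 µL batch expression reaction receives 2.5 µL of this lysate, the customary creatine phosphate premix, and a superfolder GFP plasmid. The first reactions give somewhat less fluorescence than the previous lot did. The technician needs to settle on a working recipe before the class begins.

The nucleoside triphosphate (NTP) requirement of a batch reaction depends on the final concentration of extract protein. Well above the customary 10–20 mg/mL, an ordinary premix can give poor yields, and two to three times the usual NTPs may be needed to restore them. The first task is therefore to calculate what the reaction actually contains:

Final protein = stock concentration × lysate volume ÷ reaction volume.

Here, 120 × 2.5 ÷ 20 gives 15 mg/mL. The stock is dense, but the reaction is an ordinary one. There is no reason to raise its NTPs, and high levels would tend to inhibit it. The lot should be calibrated in the usual manner, beginning with magnesium.

1. Keep the customary premix and the 2.5 µL lysate addition. Mix the thawed lysate gently and pipette it slowly into a master mix, since small volumes of viscous liquid are easily misdelivered.
2. Calculate the magnesium contributed by the lysate buffer. Free magnesium passes through an ultrafiltration membrane, so a smaller volume of lysate brings less of it into the reaction.
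3. Test added magnesium in 2 mM steps, from about 4 mM below the old setting to 6 mM above it. Use triplicates, and hold DNA, temperature and incubation time constant.
4. Include the previous lot as a reference, along with no-DNA blanks for each lot. Subtract the blanks and convert fluorescence to yield using purified GFP.
5. Select the magnesium concentration at the peak, extending the series if the best value lies at either end. If yield remains low, titrate potassium glutamate next.
6. Repeat the chosen condition on another day, and record the recipe with the lot number.

A modest shortfall that survives this calibration may reflect normal variation between lots or activity lost during handling.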